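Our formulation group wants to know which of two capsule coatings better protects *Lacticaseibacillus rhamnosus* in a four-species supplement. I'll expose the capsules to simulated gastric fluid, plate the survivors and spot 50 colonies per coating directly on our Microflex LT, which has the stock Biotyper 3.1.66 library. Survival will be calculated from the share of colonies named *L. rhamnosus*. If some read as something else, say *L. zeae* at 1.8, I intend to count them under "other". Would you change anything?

Yes, count those colonies provisionally as *L. rhamnosus*. On your setup, some supplement isolates of that species read as *L. zeae* at 1.700–1.999, with their own name missing from the best matches. Putting them under "other" would undercount the very survivors you are comparing.

Restreak each one, extract DNA and run the *L. rhamnosus*-specific PrI/RhaII PCR first, with positive and negative controls. Expect nearly all to amplify. Confirm the positives with a second species-specific PCR, add them to the *L. rhamnosus* tally for their coating, and then calculate survival.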